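When does a good start count as success? Fly larvae that make too little moulting hormone can get through one moult on extra cholesterol, probably by using leftover enzyme activity. They then stall. Scoring that moult as rescue wrongly suggests that cholesterol supply was the trouble.

Adult flies offer a second example. In poorly flying mutants, nerve branches on the muscles often persist or grow with age while their synapses decay, so measuring stained branches suggests health. Both readouts demand less of the animal than the conclusion claims, and both therefore err towards success.

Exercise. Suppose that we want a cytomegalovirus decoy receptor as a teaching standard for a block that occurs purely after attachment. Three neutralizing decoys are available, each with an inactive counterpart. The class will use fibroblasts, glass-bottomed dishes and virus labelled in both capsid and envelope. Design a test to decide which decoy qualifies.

Solution. Qualification depends on showing that a staged process reaches its end, and an undemanding readout would certify it too readily. Binding on ice is the tempting choice, but it probably records chiefly the initial catch on heparan sulfate. That is the single moult, with firm receptor binding as the development still to come. Like the nerve stain, it could look normal despite a real defect, and we would adopt a standard that partly blocks attachment.

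A normal cold count is insufficient, since a decoy can give one while halving the particles kept at 37°C. How general this is remains unknown, so test all three. Preincubate virus with each protein for two hours at 37°C. Bind one portion on ice for 60–90 minutes. Apply another at 37°C for 20 minutes, replace it with medium containing that protein, and fix 100 minutes later. A decoy qualifies if total particles match its inactive counterpart in both arms, while a smaller fraction of capsids have shed their envelopes.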